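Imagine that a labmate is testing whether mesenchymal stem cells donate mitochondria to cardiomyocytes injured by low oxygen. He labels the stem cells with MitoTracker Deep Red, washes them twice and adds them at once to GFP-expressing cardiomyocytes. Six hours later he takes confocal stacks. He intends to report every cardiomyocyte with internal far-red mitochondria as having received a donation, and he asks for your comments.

His figure could include cardiomyocytes that received no mitochondria at all. Donors used immediately after staining can pass dye to nearby cells, whose own mitochondria then look donated even in a good stack.

He should find out whether his stem cells do this. Have him rest stained, washed donors for 1 hour or 24 hours, then collect medium from each after a further six hours. He should filter it, put it on injured cardiomyocytes and compare them, at unchanged settings, with cells given unstained-donor medium.

The first correction to try is labeling the day before, washing thoroughly and allowing about 24 hours in dye-free medium. That interval isn't established for stem cells, so the comparison decides. He should adopt it if only the 1-hour medium stains. If the 24-hour medium also stains, he should try a smaller dose or a longer wait. Two clean results would support a short rest.

He should then repeat the co-culture on the supported schedule and confirm donation using stem cells that express a mitochondrially targeted fluorescent protein.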